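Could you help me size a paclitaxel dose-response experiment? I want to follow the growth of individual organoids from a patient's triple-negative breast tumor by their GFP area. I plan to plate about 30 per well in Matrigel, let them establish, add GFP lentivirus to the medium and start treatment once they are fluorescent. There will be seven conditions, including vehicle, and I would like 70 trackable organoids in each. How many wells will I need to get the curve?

Change the gel before you count wells. Vector added over set Matrigel labels almost none of these organoids, so you would have next to nothing to fit a curve to. Embedding in equal parts Matrigel and 0.5 wt% alginate microgels makes about 90% of them positive.

For the microgels, stir 0.5 wt% alginate and 0.1 wt% calcium carbonate overnight at 1,000 rpm after dripping in pure acetic acid at 1:500. Blend for 60 seconds, sieve at 100 µm and centrifuge for 20 minutes at 20,000g. Soak overnight in medium with 2 mM NaOH, then overnight in medium with HEPES and bicarbonate, and repellet.

Combine that slurry 1:1 with Matrigel at 4 °C, plate, and allow 5–10 minutes at 37 °C. When the organoids have established, give them vector overnight at a dose titrated in spare wells.

At a conservative positive fraction of 0.8, each well supplies 30 × 0.8 = 24 trackable organoids, so 70 requires three wells. Plate 21 composite wells per run, and express each organoid's growth relative to its own pretreatment image.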